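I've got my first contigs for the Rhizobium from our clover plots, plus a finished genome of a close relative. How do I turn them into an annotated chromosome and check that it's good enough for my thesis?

I'd order the contigs against your relative with RagTag, annotate with Bakta, and check the result with CheckM2 and read mapping. Assuming you have short reads, this gives a draft chromosome with gaps, which is enough for most theses.

1. Check the contigs with QUAST. Clover rhizobia usually total 7 to 8 Mb at about 61% GC, with a chromosome near 5 Mb. Aim for at least 30x depth, remove contaminants and contigs under 500 bp, and keep the original file.

2. Compare the genomes with FastANI. Above about 95% identity, the relative should be a good guide. Otherwise, look for a closer finished genome.

3. Run RagTag scaffold against the whole reference, including its plasmids, so that plasmid contigs aren't forced onto the chromosome. Keep unplaced contigs, which may carry your strain's own genes.

4. Map the reads back with BWA-MEM or Bowtie2. Expect over 95% to map, and inspect abrupt depth changes or clusters of clipped reads, which can mark collapsed repeats or misassemblies.

5. Annotate everything with Bakta and its full database. Use PGAP instead if you want to match NCBI's annotation. Expect roughly 7,000 protein-coding genes and 50 tRNAs, with the nod and nif genes usually on a plasmid. A good draft can have fewer tRNAs, because those in rRNA operons or tandem repeats can drop out at contig breaks, so check whether missing ones fall in gaps before resequencing.

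6. Run CheckM2, aiming for over 95% completeness and under 5% contamination, and confirm with BUSCO. Neither will reliably notice a missing plasmid.

In the thesis, report depth, size, contig count, N50, quality scores, software and database versions, and the reference accession. Call it a reference-scaffolded draft, and deposit the reads and assembly early to get accession numbers.

The contig order is borrowed from the relative, so agreement with it isn't evidence of conserved structure. If you need a closed chromosome or claims about rearrangements or plasmids, get about 50x Nanopore reads, assemble with Flye, polish with your short reads, and rotate the chromosome to start at dnaA.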